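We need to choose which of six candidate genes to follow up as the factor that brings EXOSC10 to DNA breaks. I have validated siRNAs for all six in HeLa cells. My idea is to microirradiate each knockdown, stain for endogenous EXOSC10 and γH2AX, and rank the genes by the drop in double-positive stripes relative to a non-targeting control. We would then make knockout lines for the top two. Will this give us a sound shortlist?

Your ranking depends on clear stripes in the control, and ordinarily EXOSC10 is so concentrated in nucleoli that even control cells can look negative. That leaves little room to detect a drop. Pretreat every dish, including the non-targeting one, with 40 nM actinomycin D for the hour before irradiation. The resulting inhibition of RNA polymerase I frees EXOSC10 into the nucleoplasm. Stay at that low concentration, as inhibiting polymerase II would itself reduce recruitment. Verify that release is equivalent across the knockdowns, and only then rank your genes.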